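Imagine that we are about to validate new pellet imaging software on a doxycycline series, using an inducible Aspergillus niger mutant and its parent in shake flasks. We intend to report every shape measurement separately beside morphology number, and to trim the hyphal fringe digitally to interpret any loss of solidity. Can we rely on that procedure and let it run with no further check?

For revealing changes that morphology number conceals, yes. Given correct outlines, you will see them by comparing diameter, area, aspect ratio and solidity with the parent's, dose by dose. We know of a mutant whose pellets partly recover, becoming bigger and rounder, while sinking solidity holds the combined score still. So perfectly good software can return a flat line.

For deciding what lower solidity means, you still need your eyes. Trimming has not been shown to distinguish outgrowth from damage dependably. When solidity and aspect ratio sink together, cover the labels and look at about twenty correctly traced pellets per strain at each dose. Trim them all with one core-sparing setting and remeasure. If the fringe looks more like the parent's and the loss vanishes, treat it as outgrowth and leave solidity out of any ranking. If the fringe looks worse or the loss stays, call it a defect.

We will therefore automate the separate measurements and have the software send those cultures to a person for review.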